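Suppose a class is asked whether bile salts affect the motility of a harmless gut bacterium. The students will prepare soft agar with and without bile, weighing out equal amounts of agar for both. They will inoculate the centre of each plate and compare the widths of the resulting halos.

1. Why would wider halos not settle the matter?

Bile can both soften the gel and widen halos. If softer agar lets cells through more easily, or if bile wets the surface, spreading could increase with swimming unchanged.

2. What should be measured first?

Measure firmness, by comparing how far identical beads sink in equal times in uninoculated gels at assay temperature.

3. What should the class do with that reading?

Keep the recipes if the gels agree. If bile softens the gel, try adding agar until sinking matches, then compare control, unadjusted and matched plates before interpreting any halo.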